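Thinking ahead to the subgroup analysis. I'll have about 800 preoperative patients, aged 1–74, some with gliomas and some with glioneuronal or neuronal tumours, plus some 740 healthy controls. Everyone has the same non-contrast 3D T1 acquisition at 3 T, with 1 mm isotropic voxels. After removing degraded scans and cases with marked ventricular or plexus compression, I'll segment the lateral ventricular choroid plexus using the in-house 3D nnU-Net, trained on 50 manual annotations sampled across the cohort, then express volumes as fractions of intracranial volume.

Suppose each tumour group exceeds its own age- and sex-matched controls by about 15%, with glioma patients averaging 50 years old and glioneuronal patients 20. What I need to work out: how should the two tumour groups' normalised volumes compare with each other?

Each 15% is relative to a different baseline. The choroid plexus enlarges through adulthood, while intracranial volume barely changes between 20 and 50, so normalising leaves the age effect in place. The controls matched to the glioma patients should therefore have the larger plexus fraction.

Could a network trained on only 50 annotations distort this comparison? It would have to mis-segment one tumour group enough to cancel three decades of growth. The training cases span the cohort, the acquisition is identical, and degraded or compressed cases are excluded. Fifty labelled volumes is also a reasonable training set for nnU-Net on one structure. Remaining boundary errors should mostly add scatter or a shared bias, neither of which would reverse the ordering.

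The glioma mean is then 1.15 times the older control mean, and the glioneuronal mean is 1.15 times the younger control mean. Dividing one by the other cancels the 1.15. If, for illustration, the older controls are 20% above the younger ones, the four groups fall at 1.00 for young controls, 1.15 for glioneuronal patients, 1.20 for older controls and 1.38 for glioma patients.

The glioma group should have the larger normalised volumes, by about the same proportion that separates the two control groups. That gap reflects their ages and should largely disappear after adjustment for age and sex.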